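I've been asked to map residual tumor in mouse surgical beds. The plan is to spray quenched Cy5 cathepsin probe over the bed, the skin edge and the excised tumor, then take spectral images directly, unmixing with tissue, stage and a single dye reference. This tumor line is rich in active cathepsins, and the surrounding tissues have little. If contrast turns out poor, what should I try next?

Most people would suspect too little enzyme, but this line has plenty. What strikes me is that unused reagent will coat everything I'm comparing. Whenever something added to a sample gives off light in the measuring channel, negatives start to look positive. Cytometrists see this with the fluorescent drug trans-Ned 19, which can push cells with no reporter over the threshold for having one.

My additive is the intact probe, whose quenching is incomplete. With one dye reference, most of its light will be called activation, brightening clean tissue and burying small remnants. Spraying on more could make that worse.

So I'll try changing the library first. The intact form can have a different emission spectrum from the activated form, which would let me unmix it separately. I need pre-spray autofluorescence, probe on skin straight after spraying, and probe on tumor at its peak, roughly half an hour later. I'll subtract autofluorescence from both probe spectra, then process the same images with and without the intact component, because the size of the benefit is unknown. If the two spectra won't separate, I'll keep one, with baseline subtraction and an inhibitor control. If they do, I'll map remnants from the activated channel.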